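When does a smaller measurement mean that there was less to begin with? Worms ground without detergent are usually spun to clear debris before a protein is measured. Membranes sink too, so a mutant that moves more of the protein onto membranes seems to have less of it.

In crabs, one molting hormone is stored in small patches of an organ that turns fragile around the molt. Dissection easily leaves those patches behind, mimicking hormone release. In both cases, preparation takes more from one group than from the other.

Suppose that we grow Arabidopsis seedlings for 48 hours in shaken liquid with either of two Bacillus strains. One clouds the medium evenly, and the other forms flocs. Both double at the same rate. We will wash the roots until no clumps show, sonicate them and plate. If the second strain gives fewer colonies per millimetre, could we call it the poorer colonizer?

Here too, something is discarded before measurement, and the groups differ in how readily they enter the discard. The washes correspond to the spin or the dissection, and loosely held biofilm to the missing material. Floc-forming Bacillus can build layers thicker than the root, most of which can shear away. Its count would then be too low, and we might reject the better colonizer.

We could conclude only that fewer cells withstood washing. Sonication cannot recover those already poured away. Repeat with just two slow dips in fresh medium, leaving attached clumps alone, and photograph spare seedlings before and after. Also measure spread directly. Place at least six colonized seedlings per strain in fresh medium, each beside a sterile seedling, and shake at about 90 rpm for 48 hours. Dip the new roots, disperse their bacteria and plate. If the rankings disagree and the photographs show heavy losses, treat the direct counts as lower bounds and give spread more weight.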